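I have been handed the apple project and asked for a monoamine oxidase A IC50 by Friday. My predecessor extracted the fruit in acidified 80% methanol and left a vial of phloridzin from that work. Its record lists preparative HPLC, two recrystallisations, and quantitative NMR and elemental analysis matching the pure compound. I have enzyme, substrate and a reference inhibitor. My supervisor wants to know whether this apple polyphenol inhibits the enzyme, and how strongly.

First I need to establish what will actually go into the wells, since that decides what I can credit with any inhibition. If it were the centrifuged methanol extract, I would expect thaumatin-like protein to have come along. That protein fraction inhibits monoamine oxidase A, so I would look for its Coomassie band near 33 kDa and separate it out before saying anything about polyphenols.

My sample, though, is a chromatographed, recrystallised compound whose purity has been established by mass. The protein was left behind during purification. A gel or a sizing column would add nothing, and the ordinary assay is right.

I will weigh out a stock, allowing for any water of crystallisation, and make serial dilutions at constant solvent concentration. Each plate gets vehicle controls, enzyme-free blanks and the reference inhibitor. I will measure initial rates in replicate, normalise to vehicle and fit activity against log concentration. Then I can report the IC50 in molar units of phloridzin, or state that it exceeds my highest concentration if inhibition never reaches half.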